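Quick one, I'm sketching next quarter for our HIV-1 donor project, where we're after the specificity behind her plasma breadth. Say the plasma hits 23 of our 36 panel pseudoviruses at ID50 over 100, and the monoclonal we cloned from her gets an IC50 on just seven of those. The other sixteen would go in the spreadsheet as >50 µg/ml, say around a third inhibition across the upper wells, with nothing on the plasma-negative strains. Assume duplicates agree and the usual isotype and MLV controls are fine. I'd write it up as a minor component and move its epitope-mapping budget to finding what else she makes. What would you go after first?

Does >50 µg/ml mean the antibody misses those sixteen viruses? No, it only means inhibition never reached half. A steady third across the upper wells looks like a plateau. Weak binding alone should give a curve that is still climbing.

Could that be background? It seems unlikely. Duplicates agree, the controls are clean, and the plasma-negative strains show nothing. So the antibody acts on exactly the 23 viruses her plasma neutralizes and spares the other thirteen. I would not expect that match from an unrelated minor component.

Why would it stop short when plasma does not? Env glycans and conformations vary among virions, which can leave a resistant fraction. Plasma faces the same stocks, but it may contain sibling antibodies that cover those forms. And is the clone really the molecule she makes? If its variable regions went into a standard IgG1 vector, perhaps not. A native IgG3, with its longer hinge, can neutralize better with the same binding site. I cannot tell which explanation applies from these numbers.

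Might a second specificity still supply the breadth? It might, and both samples could just be picking out the easier viruses. But a perfect match across 36 strains makes the antibody in hand the better lead.

I think it probably marks the main specificity, so I would keep the mapping budget and drop the minor component label. Map its epitope first, using the seven sensitive strains. Then test her plasma against the escape mutations, including in a few of the sixteen. A large fall in ID50 would tie the breadth to that site. Alongside this, check the original isotype and retest in that format if it differs. I would fund a search for other specificities only if the plasma ignores those mutations.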